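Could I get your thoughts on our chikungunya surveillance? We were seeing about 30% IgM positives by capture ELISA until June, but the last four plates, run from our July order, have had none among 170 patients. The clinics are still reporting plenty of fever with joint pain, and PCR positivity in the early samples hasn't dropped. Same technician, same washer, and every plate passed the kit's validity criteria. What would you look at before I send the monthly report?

I'd suspect the July kits first, and would hold those IgM results. At 30% you'd expect about 51 positives among 170, and steady PCR positivity says the virus is still circulating. Passing validity doesn't clear the kits, because their positive and cutoff controls may be surrogates such as biotinylated IgM. This binds the plate and streptavidin conjugate directly, so it passes even when the antigen or detection antibody has failed.

The quickest check is to run 8 to 10 stored positives from before July, including some weak ones, plus two negatives. Test them side by side on a July kit and an old lot or another manufacturer's assay. These are the possibilities, likeliest first:

- The lot is faulty or was damaged in transit. Stored positives will fall or disappear only on the July kit. Quarantine it, check the shipping and fridge records, and send the supplier the lot number and raw ODs with a request for a different lot.
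- The instructions or reagents changed. This looks the same, so compare the inserts before running the check, particularly serum dilution, antigen reconstitution and whether the conjugate is now a concentrate.
- The samples changed. If stored positives read normally, check days since onset, since IgM is often absent before day 5, and ask about changes in storage or transport. Earlier sampling alone would be unlikely to give zero.

Kits differ, so also run your kit's controls without antigen and detection antibody. If the signal persists, they bypass those reagents.

If you have no stored positives, use sera from PCR-confirmed patients taken at least a week after onset. If you have no comparison kit, send about 20 of the later-drawn negatives to your reference laboratory. Keep all 170 sera frozen, as they will all need retesting if the kits are at fault. From now on, check each new lot with known sera, include your own weak chikungunya IgM positive on every plate and chart its OD. Accept negatives only when it reads positive.

Send the report on time with the PCR and clinical figures, and leave these plates out of the IgM trend. You could write: "IgM results for 170 patients are withheld pending investigation of assay performance. PCR positivity is unchanged, indicating continued transmission." If the negatives have already gone out, tell the clinics now that they don't exclude chikungunya.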